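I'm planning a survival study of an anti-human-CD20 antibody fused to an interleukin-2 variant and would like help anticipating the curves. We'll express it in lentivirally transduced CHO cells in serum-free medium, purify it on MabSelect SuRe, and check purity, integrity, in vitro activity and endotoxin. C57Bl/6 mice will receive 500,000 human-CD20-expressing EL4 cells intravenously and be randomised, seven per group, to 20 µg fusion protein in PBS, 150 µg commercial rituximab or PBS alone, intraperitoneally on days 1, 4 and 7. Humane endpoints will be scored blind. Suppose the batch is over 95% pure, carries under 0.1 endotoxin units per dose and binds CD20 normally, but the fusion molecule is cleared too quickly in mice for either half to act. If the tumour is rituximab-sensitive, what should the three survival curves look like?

If neither half of the fusion acts, that arm could differ from PBS only through something else in the preparation. Endotoxin below 0.1 units is roughly 10 pg per dose, far below the microgram amounts usually needed for antitumour effects. Other impurities total under 1 µg, probably mostly product fragments and aggregates. Leached Protein A ligand, at roughly 10–100 parts per million, would contribute only 0.2–2 ng. None is likely to shift survival.

The other question is whether rituximab could run out. Each 150 µg dose is about 1 nmol, whereas 500,000 cells bearing roughly 100,000 CD20 molecules each present about 0.1 pmol. That is a ten-thousandfold excess, ample for several tumour doublings, and mouse B cells provide no sink because rituximab does not bind mouse CD20. A half-life of roughly a week comfortably spans the three-day dosing interval, although surviving tumour cells may grow out later.

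The fusion and PBS curves should therefore essentially overlap, staying flat initially and then falling steeply, at roughly three to four weeks depending on the EL4 subline, with few or no survivors. The rituximab curve should lie to their right, possibly ending in a plateau of long-term survivors. Each mouse represents a step of about 14 percentage points, so small gaps between fusion and PBS would be unremarkable. Their overlap would reflect inadequate exposure and would leave open whether a longer-lived version could work.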